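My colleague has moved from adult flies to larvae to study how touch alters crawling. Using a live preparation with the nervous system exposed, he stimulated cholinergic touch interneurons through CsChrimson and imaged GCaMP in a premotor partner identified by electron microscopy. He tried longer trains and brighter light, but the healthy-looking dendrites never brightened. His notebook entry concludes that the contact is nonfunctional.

Review: That conclusion is premature, because circuit inhibition can hide a working input despite stronger stimulation. He should apply 150 µM picrotoxin plus 50 µM CGP54626 for 15 minutes, then restimulate while imaging the dendrites in the drugs. He should also try raising picrotoxin to 300 µM. These doses come from one adult connection and need checking in larvae. Blocking inhibition releases spontaneous activity, so only light-locked responses absent from identically treated, retinal-free larvae count. He should report both conditions and treat persistent silence as unresolved.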